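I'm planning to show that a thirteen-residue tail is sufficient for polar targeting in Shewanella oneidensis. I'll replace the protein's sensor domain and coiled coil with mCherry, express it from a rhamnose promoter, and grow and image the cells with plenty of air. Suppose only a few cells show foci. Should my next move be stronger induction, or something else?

The usual suspect would be too little oxygen for the fluorophore to mature, but your cells will be aerated.

Notice instead that nearly all of your construct is label. Any slight stickiness in so large an appendage can pass for affinity of the small part. Chemists meet this when a capture tag on an RNA-binding probe hauls in unrelated transcripts, probably through weak contacts made by the tag or linker.

Your weak contact could be between mCherry molecules. More induction would favour it, so you might get handsome foci and wrongly conclude that the tail works without pairing.

In E. coli, mCherry can apparently do a missing dimerization domain's job despite being sold as a monomer, and diffuse tag-only and point-mutant controls don't exclude it. I can only suspect the same in Shewanella, so check before turning up expression. Fuse the tail to superfolder GFP with arginine or lysine at 206 (the original has valine), and separately to the dimerizing alanine-206 and N149Y variants. Compare intact fusions at similar levels. If only the latter two localize, with free tags diffuse, your claim is sufficiency upon dimerization.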